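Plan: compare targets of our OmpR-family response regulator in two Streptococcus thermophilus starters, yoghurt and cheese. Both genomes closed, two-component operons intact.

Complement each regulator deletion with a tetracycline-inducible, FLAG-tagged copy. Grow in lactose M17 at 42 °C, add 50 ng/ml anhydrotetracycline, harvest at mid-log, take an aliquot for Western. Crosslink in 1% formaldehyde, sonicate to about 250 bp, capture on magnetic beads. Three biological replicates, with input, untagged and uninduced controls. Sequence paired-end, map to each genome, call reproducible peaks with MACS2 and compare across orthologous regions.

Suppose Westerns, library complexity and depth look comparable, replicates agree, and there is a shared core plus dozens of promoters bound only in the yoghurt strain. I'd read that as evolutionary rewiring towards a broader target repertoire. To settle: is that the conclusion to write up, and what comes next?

An OmpR-family regulator generally binds DNA most strongly when phosphorylated, so its peak count reflects its activation as well as the promoters available. Comparable Westerns establish similar amounts of protein, and intact operons suggest that signalling is possible, but neither shows equal activation. A shared core with extra sites in one strain is just what a larger phosphorylated fraction would produce as weaker sites fill, though laboratories have reported mixed results on this effect.

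Several steps could create a strain difference. The FLAG tag might alter binding, but it is common to both constructs, and the shared core suggests that both proteins work. Peptides in M17 consume formaldehyde, and exopolysaccharide can hinder lysis, but matched medium, fragment size and library complexity make gross recovery differences less likely. Input and untagged controls cover copy number and sticking to beads. Lactose fermentation matters more, because two starters may acidify the medium differently by mid-log and so give their sensors different signals.

Anhydrotetracycline is the least controlled ingredient. Besides releasing TetR, this lipophilic compound can perturb membranes, and many kinases partnering this family sense envelope stress. The dose of 50 ng/ml is low, but it cannot be assumed harmless to both starters. If the yoghurt strain is more sensitive, the inducer could both supply the regulator and activate it. The uninduced control would miss this because it removes the protein along with the drug, while the untagged control cannot report regulator binding at all.

Rewiring should therefore not be written up yet. Unequal activation is a serious risk, although the inducer is only one plausible cause. First, express the tagged regulator from its native promoter in both strains and repeat ChIP-qPCR at shared and yoghurt-only sites, with and without anhydrotetracycline, at matched pH. Second, measure phosphorylation in those cultures on Phos-tag gels, using cold, unboiled samples. Extra binding that follows the drug or phosphorylation would indicate a signalling difference, whereas persistence without drug at similar phosphorylation would make rewiring reasonably convincing.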